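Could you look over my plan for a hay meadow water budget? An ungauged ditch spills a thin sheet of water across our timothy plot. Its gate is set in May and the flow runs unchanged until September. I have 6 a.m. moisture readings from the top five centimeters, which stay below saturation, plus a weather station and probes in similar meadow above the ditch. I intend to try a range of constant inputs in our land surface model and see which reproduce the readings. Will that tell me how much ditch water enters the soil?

Yes, constant inputs suit this meadow. I would object if you took water in turns or only each morning. Pulses can leave a model's soil wetter on average than equal water applied continuously, probably through lower evaporation. With 0.01 cm³/cm³ worth 20% or more of the estimate, a constant-rate fit to morning watering can run about 50% high and still correlate beautifully. Your flow runs unchanged all season, so there is no such mismatch.

Go ahead this way.

1. Apply every candidate continuously between the dates the gate opened and closed.
2. Run a few different totals and calculate S = Δmoisture/Δirrigation at 6 a.m. Results vary among groups, and figures for rain-like application may not hold for surface flow, so check your own. A very small S means the readings constrain the amount poorly.
3. Compare the model with the probes above the ditch. Dividing any offset by S gives its approximate cost in water. Don't rescale your plot's readings to an unirrigated run, because that would erase the ditch's contribution.
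4. Divide the season into windows of 16–24 days. With fewer than about 10, you mostly fit the initial wetness.
5. Draw about 100 amounts for each window. Avoid a range with far more room above the likely value than below, which biases noisy fits upward.
6. Give each run the weight exp(−Σ(observed − simulated)²/(2σ²)), where the sum covers the window and σ is your observation error standard deviation. Normalize the weights, take the weighted mean water input, and deduct measured rain. Resample the soil states by weight to start the next window.
7. Generate artificial readings from a known steady inflow, add realistic noise, and retrieve it. Choose the window length that recovers the seasonal amount well, looking at bias as well as correlation.

Then add up the windows and use that total in your budget.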